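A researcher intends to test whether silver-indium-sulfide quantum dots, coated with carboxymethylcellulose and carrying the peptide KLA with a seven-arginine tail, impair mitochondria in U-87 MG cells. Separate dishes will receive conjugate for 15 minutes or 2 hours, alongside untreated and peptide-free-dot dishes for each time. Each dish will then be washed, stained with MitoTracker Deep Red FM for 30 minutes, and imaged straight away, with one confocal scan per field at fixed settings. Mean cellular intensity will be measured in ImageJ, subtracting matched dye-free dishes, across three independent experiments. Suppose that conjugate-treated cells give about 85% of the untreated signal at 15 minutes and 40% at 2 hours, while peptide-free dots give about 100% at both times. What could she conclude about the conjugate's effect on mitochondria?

Let's list what differs between the dishes besides mitochondrial condition. We might suspect more photobleaching at two hours, but that interval passes before the dye is added. Every dish gets the same 30-minute stain and one scan per field. Bleaching would have to remove an extra 60% of the signal selectively in treated cells, and there is no extra illumination to do that.

Next we consider the dots' own optics. The arginine tail probably increases uptake, so peptide-free dots are an imperfect match for intracellular load. Silver-indium-sulfide dots can emit in the far red, but the matched dye-free dishes subtract that contribution, and any remainder would tend to hide a loss. Could they quench the dye instead? They absorb weakly at these wavelengths, a cell is a very short light path, and energy transfer would require much of the dye to sit within nanometres of a dot. That is an unlikely source of a 60% fall.

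We are left with less dye accumulating in the mitochondria. Its uptake depends partly on membrane potential, and KLA disrupts mitochondrial membranes once delivered into cells, so both the direction and the timing fit.

She can conclude that the conjugate impairs mitochondria progressively, lowering staining by about 15% after the short exposure and 60% after two hours, and that the effect requires the attached peptide. Depolarisation is the likeliest explanation, although these percentages do not measure voltage or establish apoptosis. Each readout also includes the further 30 minutes of staining, during which internalised conjugate can keep acting.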